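Dear student,

Tamoxifen can vanish from a glass tube of liver enzymes even without the cofactor they need to metabolise it. This background loss differs between enzyme preparations, and nobody knows why. Count all disappearance as metabolism, or borrow a control with less background loss, and you invent activity.

More generally, a measurement fed by two sources exaggerates the one you name, unless the control reproduces the other. That brings me to your plan.

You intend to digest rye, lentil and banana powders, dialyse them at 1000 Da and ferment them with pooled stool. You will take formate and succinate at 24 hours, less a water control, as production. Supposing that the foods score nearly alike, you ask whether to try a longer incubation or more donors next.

Both options keep one shared control standing in for every sample's background. Your final acid is like the total drug loss, and acid brought in by each food is like the loss that needs no metabolism. Food digests can carry acids through extensive dialysis, whereas water has none to bring. Each score is inflated by that food's head start, so equal scores could conceal production in one culture and consumption in another.

The drug problem calls for matched incubations without cofactor, but yours calls for a starting sample from each food, since an endpoint excess doesn't establish production. Repeat the run and sample every vessel immediately after inoculation, including water taken through digestion and dialysis. Centrifuge promptly and freeze the supernatants. Sample again at 5, 10, 16 and 24 hours, because both acids can peak early. Subtract each vessel's own baseline, then the control's change, and compare the foods on those curves.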